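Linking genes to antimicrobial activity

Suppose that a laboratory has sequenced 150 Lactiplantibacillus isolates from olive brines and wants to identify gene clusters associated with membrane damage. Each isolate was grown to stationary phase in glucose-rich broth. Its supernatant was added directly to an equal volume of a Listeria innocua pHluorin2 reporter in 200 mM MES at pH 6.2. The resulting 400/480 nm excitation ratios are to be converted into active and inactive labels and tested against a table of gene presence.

An association test depends on its labels, and these may be wrong in both directions. Such cultures often finish near pH 4 with abundant lactate, which can dim pHluorin2 and abolish its two peaks in spite of the buffer. Producers may then appear inactive, and non-producers active. If acid output follows lineage, these errors can also implicate irrelevant genes.

The stored ratios cannot reveal which spectra collapsed, so repeat the phenotyping. First neutralize each supernatant to pH 6.2 with NaOH. Incubate it with the reporter for 30 minutes, then record 520 nm emission with excitation at 400, 440 and 480 nm. For every well, calculate

a = (F400 − 2 × F440 + F480)/3200.

A positive value confirms the central trough. Otherwise, leave the phenotype missing until the sample has been checked for pH and retested.

Label a valid well active when its ratio lies at least halfway from the sterile medium control to the 10 µg/mL nisin control. Confirm active isolates with fresh, adjusted supernatant before testing genes. How widely collapse occurs is unsettled, so scan producer and non-producer controls both raw and neutralized.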